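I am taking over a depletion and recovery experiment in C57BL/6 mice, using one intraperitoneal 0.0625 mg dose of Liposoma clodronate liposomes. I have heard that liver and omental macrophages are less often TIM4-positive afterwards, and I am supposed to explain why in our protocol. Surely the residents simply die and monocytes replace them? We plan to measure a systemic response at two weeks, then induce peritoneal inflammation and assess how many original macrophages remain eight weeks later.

A quick write-up saying "killed and replaced by monocytes" would turn a staining pattern into a lineage result, and would treat two tissues as equally well understood.

In the liver, the loss is definite. Most Kupffer cells disappear within 24 hours of this dose, and the organ refills with TIM4-negative ones. Monocytes are the source I would bet on, but the stain does not demonstrate that.

In the omentum, the TIM4-positive proportion is lower at about two weeks. I favour the death of some residents followed by replacement. Still, a proportion can also fall when the residents survive and other cells join them, so I need absolute numbers.

I will start by giving four mice the dose in 250 µl PBS and four mice PBS alone. At 24 hours I will count total and TIM4-positive macrophages in lavage, liver and omentum. An early drop in TIM4-positive cells per omentum would point towards killing.

Next I will repeat those counts at two weeks. Steady TIM4-positive numbers in a growing omental population would fit dilution better. For the liver, I must gate Kupffer cells without requiring TIM4, or I will throw away the very cells that refilled it.

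The late endpoint needs another tool. Within roughly eight weeks of peritoneal inflammation, monocyte-derived macrophages in the omentum turn on TIM4, and I would miscount them as originals. That cohort requires fate mapping.

Most important is the systemic response. Whatever the origin of the new cells, these animals will have undergone liver depletion as well as cavity depletion. Tying the response to the cavity needs its own test. I could return 100,000 to 200,000 purified congenic cavity macrophages intraperitoneally on day eight and trace where they lodge, though donors also enter the omentum in depleted mice and a rescue might leave the site ambiguous.

I will put both sets of counts and a fate-mapped late cohort in the protocol, and describe the two-week response as following depletion in multiple tissues.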